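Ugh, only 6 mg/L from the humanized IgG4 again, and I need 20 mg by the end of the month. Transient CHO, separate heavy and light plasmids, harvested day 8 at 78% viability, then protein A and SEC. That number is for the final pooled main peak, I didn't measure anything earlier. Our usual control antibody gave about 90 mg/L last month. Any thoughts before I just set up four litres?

Spend a day finding out whether it's poorly expressed or lost in purification. Four litres would give only 24 mg, which is little margin. My bet is poor expression or folding of the humanized variable regions, but the final yield can't establish that.

Start with your existing chromatograms. A small protein A elution followed by clean SEC points to expression or capture. A large elution with a big early SEC peak means aggregation, while a large elution with little reaching SEC suggests precipitation or concentrator losses. Measure IgG in any saved harvest and flow-through by ELISA or BLI, or sample a new 30 mL culture on day 4 or 5.

If the titre is low, compare heavy to light plasmid ratios of 1:1, 1:2 and 1:3 in small flasks, with your control alongside to check the cells and transfection. Sequence both plasmids meanwhile, and try feeding with a shift to 32 °C the day after transfection. Pairing each chain with the control's partner can reveal which is limiting.

If it's aggregating, suspect the acid elution, since IgG4 is sensitive to low pH. Elute at about pH 3.5 directly into a tenth volume of 1 M Tris at pH 8, and check that the fractions are neutralized. If antibody is in the flow-through, use fresh resin and load more slowly. Don't discard good SEC fractions over a 75 kDa band on a non-reducing gel, as half antibody is normal for IgG4 without the S228P hinge mutation. If you're losing material to a late SEC shoulder that runs near 100 kDa on that gel, it may be heavy chain dimer, which some humanized sequences form without light chain. Confirm by intact mass and try 1:5 heavy to light plasmid.

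If there's time for only one run, start five to six litres now, sample every step, and test the purification on a small portion first. Ask whether you need SEC at all if the eluate is already over 95% monomer. Longer term, persistently low titre calls for another signal peptide or humanized variant, or a stable pool.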